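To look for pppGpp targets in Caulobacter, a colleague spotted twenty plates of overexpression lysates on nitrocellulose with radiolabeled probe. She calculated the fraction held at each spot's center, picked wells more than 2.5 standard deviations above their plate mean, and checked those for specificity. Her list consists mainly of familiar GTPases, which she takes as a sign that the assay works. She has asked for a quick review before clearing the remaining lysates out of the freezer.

Keep the lysates, because the search is unfinished. Her specificity tests could only sort wells that had already passed. GTP-binding proteins from the host also hold pppGpp, and overexpressed GTPases can inflate the standard deviation enough to leave a selective binder among the rejects.

She should respot all twenty plates with 100 µM unlabeled GTP, which competes at shared sites. First she should check that it reduces empty-vector and GTPase signals while a known selective binder still stands out, adjusting the concentration if necessary.

Each new plate needs its own scores: Z = (fraction bound − plate mean)/plate standard deviation, with added controls excluded. A well qualifies by exceeding 2.5 in either run. Newcomers and survivors are candidate selective binders. Hits that drop out probably bind both nucleotides and may still be real targets.

She should inspect raw fractions, because reduced scatter can lift Z by itself, then verify candidates by purified-protein titration and competition. How often this uncovers extra targets is unknown, but retesting only her hits cannot uncover any.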